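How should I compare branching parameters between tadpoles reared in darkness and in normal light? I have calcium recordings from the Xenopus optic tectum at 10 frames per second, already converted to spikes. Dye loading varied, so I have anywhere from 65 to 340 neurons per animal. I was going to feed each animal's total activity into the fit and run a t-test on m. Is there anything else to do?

Yes, first find out how m depends on neuron count. Although multistep regression is known for tolerating subsampling, a fixed set of cells read in slow frames makes it read low, badly so under roughly 100 cells. Poorly loaded tadpoles would look less critical.

Repeatedly subsample each animal at several sizes and plot the estimates. Before unblinding, select a single size where they stop climbing. Around 125 is only a starting guess, taken from one model. Run your t-test on each tadpole's mean m at that size, and state how many in each group had too few cells to qualify.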